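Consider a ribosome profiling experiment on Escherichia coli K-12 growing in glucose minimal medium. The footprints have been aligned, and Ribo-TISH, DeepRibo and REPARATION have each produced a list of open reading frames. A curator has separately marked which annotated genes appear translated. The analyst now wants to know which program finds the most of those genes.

The answer depends heavily on what counts as a match. Suppose a 90-nucleotide prediction occupies the end of a 900-nucleotide gene. It overlaps the gene and shares its stop codon, yet omits nine-tenths of it. Ribo-TISH commonly makes such calls in bacteria, so permissive scoring can overstate its sensitivity by about an order of magnitude. Programs that predict full-length ORFs are much less affected.

The remedy is reciprocal overlap, in which the coding region and one prediction on its strand must each span at least 70% of the other.

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l`

Divide the count by the number of translated genes. Then repeat with `-f 0.01`, which asks whether anything was called at the locus, and `-f 0.9`, which demands nearly correct length. Report all three. Where they diverge sharply, examine the lost genes in a browser for internal fragments or overlapping neighbors.

The 70% cutoff is a working convention. It checks neither the exact start nor the frame, so add a shared-stop requirement when frame matters.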